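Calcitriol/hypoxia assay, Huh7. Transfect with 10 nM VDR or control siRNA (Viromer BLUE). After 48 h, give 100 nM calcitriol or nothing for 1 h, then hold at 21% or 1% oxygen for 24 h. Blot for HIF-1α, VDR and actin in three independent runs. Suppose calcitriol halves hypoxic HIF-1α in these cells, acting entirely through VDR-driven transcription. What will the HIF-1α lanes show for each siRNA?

HIF-1α is rapidly degraded at 21% oxygen and accumulates at 1%, so the informative comparison is between the hypoxic lanes. If calcitriol acts entirely through VDR-driven transcription, its effect should shrink as the receptor is removed.

The main uncertainty is that siRNA leaves some receptor, and 100 nM calcitriol will saturate what remains and may stabilise it. To preserve the full effect, however, the remaining 10–30% or so after a typical good knockdown would have to drive nearly maximal transcription. That requires a large receptor reserve. Liver-derived cells such as Huh7 generally express modest amounts of VDR, and saturating ligand cannot replace missing receptor, so a weakened response is much likelier than an intact one. Timing is a smaller concern, since 48 hours allows existing VDR to turn over and silencing usually persists through harvest at about 73 hours.

The normoxic lanes should show faint or absent HIF-1α with either siRNA, with or without calcitriol. With control siRNA, hypoxia should give a strong band, set at 1.0 relative to actin, which calcitriol lowers to about 0.5. With VDR siRNA, the untreated hypoxic band should remain near 1.0, and calcitriol should lower it only slightly, to roughly 0.8–1.0. The expected result is therefore substantial or complete rescue, with any remaining suppression tracking the residual VDR band in the calcitriol-treated lanes.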